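Dear colleague,

A microscopist studying secretion would naturally assume that an antibody merely marks its target. Yet antibody against von Willebrand factor traps that protein as it leaves endothelial cells. Combined with an actin-disrupting drug, it makes secretory granules fuse with one another far more often, probably by stalling membrane recovery, and the drug gets the credit.

An electrophysiologist likewise trusts a quiet, stable recording. But paired pipettes can miss many connections between rat hippocampal neurons, possibly because their filling solution escapes and suppresses transmission. In both fields, something supplied for the measurement appears to act on the living specimen.

I thought of this on reading your outline.

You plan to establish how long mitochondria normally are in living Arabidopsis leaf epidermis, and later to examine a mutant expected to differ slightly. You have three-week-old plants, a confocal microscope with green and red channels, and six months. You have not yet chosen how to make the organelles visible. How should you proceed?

Whatever you choose will touch the working structure in every group, so an effect of labelling could pass for nature. The customary choice, MitoTracker Red, would occupy the position of the antibody or pipette solution. Your wild type would be a treated sample, and its lengths could be too high. The antibody also gives reason to suspect that a probe's effect might not cancel between genotypes.

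The specific finding is that MitoTracker Red can make Arabidopsis mitochondria appear larger and more elongated than fluorescent proteins do. Nobody has established why. It can reveal a strong treatment effect, but you want a baseline and a small difference. Obtain a stable line with a bright matrix reporter, image it unstained, and start crossing it into your mutant now. Match cell layer and light history, since a few hours of high light elongates epidermal mitochondria. Your reporter is still a probe, so confirm the key findings with an outer membrane marker.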